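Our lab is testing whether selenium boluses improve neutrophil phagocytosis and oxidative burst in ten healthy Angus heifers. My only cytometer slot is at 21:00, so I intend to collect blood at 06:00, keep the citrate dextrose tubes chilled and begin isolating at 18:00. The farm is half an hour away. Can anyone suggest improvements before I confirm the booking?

Move the booking or the bleeding so that isolation begins within three hours of the first tube. Chilling does not preserve neutrophils all day, in citrate dextrose or EDTA. After twelve hours, expect a third or more to be apoptotic and the burst to be weaker. To isolate at 18:00, bleed from 15:00 onward, at a constant time relative to feeding, and leave by 17:00 to cover travel, handover and a margin. This limit rests on few animals, so check paired fresh and delayed tubes with annexin V and propidium iodide.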